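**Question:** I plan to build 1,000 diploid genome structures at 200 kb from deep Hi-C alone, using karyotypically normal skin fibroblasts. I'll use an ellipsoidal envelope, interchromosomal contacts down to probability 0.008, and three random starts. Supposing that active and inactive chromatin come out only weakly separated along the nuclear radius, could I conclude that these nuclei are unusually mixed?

**Best answer:** Translocations masquerading as contacts would be the usual worry, but your normal karyotype makes that unlikely. Look instead at the fixed minimum that observations must reach to be used at all. Such a minimum removes real signals whenever they are naturally faint, and it can remove a whole class. In nucleosome mapping, fragile particles yield DNA fragments too short for the standard size window, so occupied promoters look empty.

Your faint class is contacts between chromosomes. Each is rare, but there are so many that together they position the chromosomes. Omitting them distorts radial profiles and weakens A/B segregation, so your settings could produce the very mixing you would report.

You couldn't draw that conclusion, because even 0.008 is too high for this kind of model. Lower the interchromosomal cutoff in stages to about 0.002, optimizing to convergence each time. That keeps contacts present in just two of your thousand structures. The value rests on idealized simulations, so compare the final positions with imaging or lamin DamID that you haven't fitted before calling any remaining mixing biological.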